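Molecules that finish in the same place on a gel are easily taken for the same molecule. Biochemists follow the joining of a protein called LC3B to fat by watching a particular band appear. Unfortunately, a half-finished form with no fat attached can appear there too, flattering the yield.

Immunologists face something similar with gasdermin D, which is cut to release a piece that perforates cells. Infected cells can contain a second piece of almost equal size, and counting both inflates the result. Each error survives any amount of repetition.

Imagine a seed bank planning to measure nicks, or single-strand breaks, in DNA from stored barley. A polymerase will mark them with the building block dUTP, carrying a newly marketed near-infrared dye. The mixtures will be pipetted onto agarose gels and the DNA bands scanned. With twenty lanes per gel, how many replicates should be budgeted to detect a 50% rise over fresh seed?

That calculation trusts a band to contain only what was intended, when any fellow traveller would be counted too. Stray dye could do here what the half-finished protein and the second fragment do. Background equal to the fresh seed's signal would turn a 50% rise into 25%, in every replicate.

Two established labels, CF680R-dUTP and some batches of Atto680-dUTP, contain glowing impurities that travel with genomic DNA. For the new dye this is only a suspicion, so first run mixtures lacking DNA or polymerase. Unless their signal at the DNA's position is negligible, pass all reactions through P30 gel-filtration spin columns, which trap small molecules. Check that the controls are then nearly blank, and choose the replicate number from the scatter among cleaned samples.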